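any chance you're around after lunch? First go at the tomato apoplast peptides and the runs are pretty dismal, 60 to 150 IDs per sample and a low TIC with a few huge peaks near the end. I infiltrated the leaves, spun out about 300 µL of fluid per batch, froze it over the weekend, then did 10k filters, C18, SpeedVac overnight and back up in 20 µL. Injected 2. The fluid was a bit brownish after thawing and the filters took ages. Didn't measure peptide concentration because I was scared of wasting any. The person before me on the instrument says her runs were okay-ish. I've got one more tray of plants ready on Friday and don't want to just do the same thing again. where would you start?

I can't join you in person, but my best bet is too little peptide reaching the column, with contaminants making the late peaks. Before Friday, check the spectra under those peaks and run a standard digest and a blank. If the digest looks poor, fix the instrument first, since "okay-ish" doesn't clear it.

Otherwise, I'd suspect these, in order:

- The load is too low. Apoplast fluid is dilute, and slow filters and overdrying both lose peptide. Spend 1 to 2 µL on a fluorometric peptide assay, or reinject 6 to 8 µL if those peaks aren't polymer. More IDs would point to loading.
- Phenolics oxidised, which would explain the browning and clogging. Infiltrate with cold buffer containing 5 mM ascorbate, spin gently at about 1,000 g for 10 minutes, and process immediately. Green fluid means damaged cells.
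- Detergent or plastic got in. Peaks spaced 44 Da apart indicate PEG or related detergents, while intense singly charged ions without a ladder suggest plasticisers or lipids. Rinse the filters, use fresh solvents and avoid detergent-washed glassware. Multiply charged envelopes would instead mean leftover protein.

On Friday, pool 1 to 2 mL if you can. Clarify it, acidify to 1% formic acid and spin again at 16,000 g for 10 minutes. Put half through a rinsed filter and C18, and half straight onto C18, eluting both with 40% acetonitrile in 0.1% formic acid to leave the greasiest material behind. Dry only to near dryness in low-bind tubes, redissolve in 12 µL of 3% acetonitrile with 0.1% formic acid, and inject about 300 ng. Take buffer through the whole prep too, as late peaks there implicate your consumables.

If it still browns, add a little washed PVPP before clarifying, and if the late peaks persist, try cation exchange cleanup. Keep a few plants back, and check that your search is set to no enzyme, since a tryptic search misses most native peptides.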